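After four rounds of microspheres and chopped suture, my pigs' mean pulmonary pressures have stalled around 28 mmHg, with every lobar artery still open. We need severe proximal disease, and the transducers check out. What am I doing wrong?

Your technique is probably fine, but your emboli are too small. Microspheres and chopped suture lodge in small vessels, while the remaining bed recruits and the growing pig adds reserve. More rounds will mostly add distal disease.

I'd switch to long silk alone, which forms lasting plugs in large arteries, probably by tangling. Flush sterile 15 cm strands of size 0 silk singly through a long 6 Fr sheath with a 10 mL syringe of saline, usually 15 to 30 per session. Treat one side weekly (left, right, left), sparing the right cranial lobe, which takes the extra flow and develops small vessel disease.

Ventilate on room air at normocapnia. Stop when mean pulmonary pressure exceeds 40, 45 or 50 mmHg in sessions one, two and three respectively, or sooner for complete occlusion, mean systemic pressure below 60 mmHg, saturation below 90% or falling output. Have norepinephrine and dobutamine ready, and plan with your vet for deaths from acute RV failure.

Severe hypertension is realistic, but the method isn't widely established. Pilot it in two or three fresh 25 to 30 kg animals under an amendment, checking angiography, pressure, indexed resistance and RV remodeling four weeks after the last session. Your current pigs have less reserve, so if you use them, test with a balloon for ten minutes and take one lobe at a time.

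Before changing, check cardiac output, wedge pressure and the RV on echo. Flat pressure with falling output means resistance is still rising and the ventricle is failing, so further occlusion could be fatal. Stable indexed resistance means a true plateau.

The fallback is left pulmonary artery ligation with weekly cyanoacrylate embolization of the right lower lobe for five weeks, though resting means are often only around 30. Use roughly 1 to 2 mL of glue and Lipiodol mixture per session, in small aliquots through a catheter flushed with 5% dextrose, and withdraw promptly so it doesn't stick. To avoid thoracotomy, you could use a vascular plug oversized by 30 to 50%, though that version is less well characterized.

Silk causes foreign body inflammation and doesn't fully mimic organized thrombus. If you need removable intraluminal material for device or surgical work, aged autologous clot anchored in a lobar artery is more relevant, although persistence is less reliable and pressures will be modest.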